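Read hastily, low CD16a on immune cells in a tumour says that a drug meant to stop this receptor being shed has failed. But the drug preserves it on blood natural killer cells. Probably the tumour alters its synthesis and internalisation.

Likewise, a fall in the marker LC3 seems to say that cellular recycling has slowed, when faster recycling can be clearing it away. My note on both is that abundance alone cannot identify the underlying rates.

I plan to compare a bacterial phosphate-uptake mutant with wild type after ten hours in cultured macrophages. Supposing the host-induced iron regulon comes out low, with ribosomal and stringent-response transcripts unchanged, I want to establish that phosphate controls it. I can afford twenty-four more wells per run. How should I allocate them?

I would be trusting housekeeping abundance as others trust CD16a or LC3. Mine is also relative, so it could look normal in a mutant that can no longer induce anything. More sequencing replicates would merely make a false phosphate-iron link look precise.

The wells should go to an unrelated inducible reporter, checked first in culture: two strains, two times, inducer or vehicle, in triplicate. I'll give anhydrotetracycline at 300 ng/mL for two hours, at one and ten hours, sampling each well for viable counts and for responders among independently labelled bacteria. If viable mutants lose their early response while wild type keeps it, I'll report quiescence. Otherwise, a good late response clears me to study regulation.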